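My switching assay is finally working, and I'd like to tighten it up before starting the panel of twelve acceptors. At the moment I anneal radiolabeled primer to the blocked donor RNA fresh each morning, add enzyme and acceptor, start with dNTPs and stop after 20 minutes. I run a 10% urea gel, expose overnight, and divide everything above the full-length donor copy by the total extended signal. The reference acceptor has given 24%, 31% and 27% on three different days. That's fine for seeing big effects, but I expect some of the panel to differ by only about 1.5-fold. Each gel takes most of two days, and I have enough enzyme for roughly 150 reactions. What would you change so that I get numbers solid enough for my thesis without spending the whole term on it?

I'd run the whole panel side by side on four separate days, with the reference on every gel. Your scatter is about 13% of the mean, so four replicates should resolve most 1.5-fold differences, and normalizing within each day may do better still.

1. Anneal one large batch of primer and donor, check annealing on a native gel and freeze single-use aliquots. Aliquot the dNTPs too, use one enzyme lot, and finish within two or three weeks if the label is phosphorus-32.

2. Check every acceptor's concentration by A260, using its own extinction coefficient, and its integrity on a gel. A bad stock gives a reproducible error that replicates won't reveal.

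3. Spend about 15 reactions on a pilot, sampling the reference and your likely best and worst acceptors at 2, 5, 10, 20 and 40 minutes. Choose a time when switching is still rising, because a plateau hides rate differences. Add no-acceptor and no-donor lanes, since a group II intron RT can jump onto or into another donor despite the block, and free primer may initiate at template ends. Both can mimic your product. If either lane shows appreciable long product, sequence the longer bands from those three acceptors, without acceptor-specific primers, and credit only the donor-to-acceptor share.

4. Make one master mix per day for 15 reactions: twelve acceptors, two references and a no-acceptor control. Keep the preincubation constant, stagger starts and stops by 20 seconds, and shuffle the order each day.

5. Divide switched product by switched product plus full-length donor copy, so that early stops don't affect the result. Start the switched box above the short non-templated additions, subtract the no-acceptor value, and use an unsaturated phosphorimager scan. Report the subtracted value as approximate, because acceptor and donor can compete for enzyme.

6. Express each result relative to that day's reference and report the ratio with a 95% confidence interval. Analyze log values with day as a block, using Dunnett's test against the reference.

That takes about 77 reactions and five gels. Quenched samples keep at minus twenty, so you can run two gels together and finish in roughly two weeks, plus any sequencing. Save the remaining enzyme for repeats and for time courses or acceptor titrations on close calls, which are the better comparison if the pilot shows that acceptors plateau at different levels.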